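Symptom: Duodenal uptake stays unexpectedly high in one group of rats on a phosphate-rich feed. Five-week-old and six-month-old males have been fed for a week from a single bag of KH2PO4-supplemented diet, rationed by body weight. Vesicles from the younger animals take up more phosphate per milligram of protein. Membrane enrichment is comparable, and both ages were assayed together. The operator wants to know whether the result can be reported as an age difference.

The single bag of feed is the deciding detail. Extra KH2PO4 becomes a confounder when it distinguishes one group's diet from another's, since it changes acidity as well as phosphate. That design calls for matching pH with monobasic and dibasic salts. Published intestinal responses conflict, so check both formulations if you later vary the dose.

These rats received the same formulation in proportion to their weight, leaving no difference in diet acidity to correct. Compare the ages normally, and report higher uptake in young rats on this feed.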